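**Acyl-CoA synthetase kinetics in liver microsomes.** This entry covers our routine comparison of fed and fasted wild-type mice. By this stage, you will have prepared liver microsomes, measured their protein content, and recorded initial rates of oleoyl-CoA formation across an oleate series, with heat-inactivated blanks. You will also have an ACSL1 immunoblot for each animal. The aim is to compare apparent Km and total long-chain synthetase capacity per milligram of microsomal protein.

Fit these rates in the standard way, without adjustment.

1. Record the source as endogenous enzyme, because that establishes native C-termini. Recombinant ACSLs with C-terminal tags are the concern, since ACSL6 can run roughly ten times slower tagged there than at the N-terminus. These mice make no tagged protein.
2. Subtract blanks and divide by microsomal protein, so that animals are comparable.
3. Fit the Michaelis–Menten equation per mouse, since each animal is one replicate, and compare groups.
4. If later work uses tagged enzyme, test it against an untagged version, because labs disagree about the penalty.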